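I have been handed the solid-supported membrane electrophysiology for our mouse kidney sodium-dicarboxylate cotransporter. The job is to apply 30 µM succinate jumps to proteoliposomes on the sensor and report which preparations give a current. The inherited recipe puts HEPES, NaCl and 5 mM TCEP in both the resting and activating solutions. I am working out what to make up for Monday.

I should replace that TCEP with β-mercaptoethanol, or omit it, before judging any preparation. Bulky as it is, TCEP has three carboxylates and could block a succinate site, leaving good protein with almost no current. Having it in both solutions balances exchange artefacts but leaves any inhibition in place. I don't know whether this transporter is susceptible, so I'll record one sensor at zero, 0.5 and 5 mM TCEP, then after washout, holding pH, sodium and potassium constant. Only a concentration that leaves the current unchanged can stay.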